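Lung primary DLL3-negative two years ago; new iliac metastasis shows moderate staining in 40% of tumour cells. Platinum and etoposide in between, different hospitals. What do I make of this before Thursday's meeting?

Treat it as plausible DLL3 expression in the metastasis, but not yet as proof that the tumour has changed. I would consider these explanations, in order:

1. The tests are not comparable. Hospitals differ in clone, platform and cutoff, and poor fixation or old cut sections can give false negatives. Most small cell carcinomas express DLL3, so if that was the diagnosis, the original negative deserves a second look.
2. The difference is biological. A small biopsy can miss a positive area, and expression can shift with progression or treatment. If the primary had a non-small cell component, consider outgrowth of a neuroendocrine population.
3. Bone processing has affected the result. Strong acid can weaken staining, so 40% could be an underestimate, but with clone SP347, a day or two in formic/hydrochloric acid can also give negative cells false membrane staining.

Today, ask both laboratories for the clone, cutoff, actual percentage and any decalcifier's composition and exposure time, and request the original slides and block. The most useful test is to stain fresh sections of both specimens in one run, with a negative reagent control.

Have the pathologist confirm that the stained cells are tumour and show the expected granular cytoplasmic pattern, with or without membrane staining. Crisp outlines alone after prolonged strong acid are indeterminate, however many cells stain, and restaining that block cannot settle it. Concordant ASCL1 staining would support a true positive.

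If the primary now stains, the original result was probably technical or a sampling effect. If it stays negative with good controls and the metastasis is convincing, a real difference is likely. If doubt remains, use an undecalcified clot or soft tissue fragment from the iliac procedure, and rebiopsy only if management depends on it.

For Thursday, if the pattern and processing check out, you could say: "DLL3 is detected in 40% of tumour cells at moderate intensity in the metastasis. The primary was reported negative elsewhere, and direct comparison is needed."

Check whether the result changes the decision, since tarlatamab for previously treated small cell lung cancer does not require DLL3 positivity, whereas trials may set their own assay and threshold.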